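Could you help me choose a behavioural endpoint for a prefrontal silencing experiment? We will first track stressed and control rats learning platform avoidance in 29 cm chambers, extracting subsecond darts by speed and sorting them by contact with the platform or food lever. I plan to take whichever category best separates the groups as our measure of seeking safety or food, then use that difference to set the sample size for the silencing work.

Before sizing anything, find out whether your endpoint depends on how much track gets scored. In platform avoidance, a large group gap in single-goal darts can become undetectable when a second is included on either side, while other gaps open. You could end up designing an experiment on safety seeking around a measure of where rats happen to move fastest.

1. Sort the darts into platform, lever, both or neither using their own frames.
2. Sort them again, starting 1 s before onset and ending 1 s after offset.
3. Estimate the stress effect and the variation between rats for each category under each window. Report both sets, noting any changed conclusions.
4. Verify unbroken travel between goals on video before interpreting darts as trips, since the longer window has no guarantee of greater accuracy.

If a difference relevant to your question holds under both windows, calculate the sample size for each and use the larger. If it holds under only one, put that window in the endpoint's definition and avoid equating it with seeking a goal. Specify both analyses for the silencing experiment.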